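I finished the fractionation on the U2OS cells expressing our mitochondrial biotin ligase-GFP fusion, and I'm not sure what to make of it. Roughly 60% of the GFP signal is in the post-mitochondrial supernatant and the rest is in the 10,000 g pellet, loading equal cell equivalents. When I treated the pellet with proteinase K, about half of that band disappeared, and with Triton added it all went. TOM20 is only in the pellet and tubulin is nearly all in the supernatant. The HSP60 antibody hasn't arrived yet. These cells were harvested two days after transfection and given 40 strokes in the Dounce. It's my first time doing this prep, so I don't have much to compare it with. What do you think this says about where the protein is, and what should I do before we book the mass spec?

My best guess is that some fusion is imported, but transient overexpression has left much of it outside. The protected band, about 20% of the total, suggests import, although it could be in either the matrix or the intermembrane space. Forty strokes may also have released matrix protein, and TOM20 can't reveal that because it stays with broken membranes.

Before booking, I would do the following:

1. Blot your existing fractions for HSP60 or citrate synthase. A matrix marker in the supernatant points to breakage, so try 15 to 20 strokes, checking with trypan blue. If it stays in the pellet, suspect poor import.
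2. Compare band sizes. A slightly larger supernatant band suggests uncleaved precursor, while one near 27 kDa suggests free GFP.
3. Image live cells with MitoTracker. Diffuse GFP mainly in bright cells implicates overexpression, so use a quarter of the DNA and harvest at 24 hours, or make a low-expressing stable line. If dim cells are also diffuse, check the targeting sequence. If that is sound and the flexible linker between ligase and GFP is well over 30 residues, try a shorter one alongside it, since a long linker may hinder import of some fusions.
4. Repeat the protease test. TOM20 should disappear while HSP60 survives.
5. Give a biotin pulse, then stain with fluorescent streptavidin and anti-TOM20, including a no-biotin control.

Book once the biotinylation itself looks mitochondrial, since even a small cytosolic pool adds background. Include untransfected and cytosolic ligase controls in the run.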